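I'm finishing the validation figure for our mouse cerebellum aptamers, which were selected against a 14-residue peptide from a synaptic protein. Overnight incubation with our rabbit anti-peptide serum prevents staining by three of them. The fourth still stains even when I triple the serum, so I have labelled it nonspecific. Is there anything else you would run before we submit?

Relabel it unresolved. Your antibodies may occupy just half the peptide, and tripling them adds no new specificity.

Immobilise them on protein A beads, load half with peptide, wash thoroughly and add aptamer. Wash, elute and compare recovery by qPCR. Peptide-dependent recovery of the fourth aptamer, but not of a blocked one, points to a separate epitope.

Then stain cerebellum with 250 nM aptamer pre-incubated with 12.5 µM recombinant target, keeping both present. If staining drops, an unrelated aptamer's does not, and a pull-down blot detects the endogenous protein, keep it. Knockout sections would be stronger still.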